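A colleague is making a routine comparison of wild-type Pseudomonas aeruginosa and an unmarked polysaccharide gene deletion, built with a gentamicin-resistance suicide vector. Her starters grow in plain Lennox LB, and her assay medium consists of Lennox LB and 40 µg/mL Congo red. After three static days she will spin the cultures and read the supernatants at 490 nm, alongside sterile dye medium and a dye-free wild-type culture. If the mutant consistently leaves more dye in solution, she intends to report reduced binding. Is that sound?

Yes, her reading is sound. Dye depletion becomes misleading when gentamicin is present in the liquid LB, where bench experience, though no controlled comparison, shows that it precipitates Congo red. The precipitate then pellets with the cells and is counted as bound. In her work, however, gentamicin belongs only to the construction of the strain. The starters grow in plain broth and the assay medium contains only broth and dye, so the drug never meets the Congo red.

Her two controls supply what the usual calculation needs. She should subtract the OD490 of the dye-free wild-type supernatant from each sample reading, which removes the background contributed by the culture. She should then subtract that corrected value from the reading of the sterile dye medium, divide by the sterile medium's reading, and multiply by 100.

More dye remaining in the mutant's supernatant gives a lower percentage, consistent with less exopolysaccharide. She should run the comparison as planned and report that outcome as reduced Congo red binding.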